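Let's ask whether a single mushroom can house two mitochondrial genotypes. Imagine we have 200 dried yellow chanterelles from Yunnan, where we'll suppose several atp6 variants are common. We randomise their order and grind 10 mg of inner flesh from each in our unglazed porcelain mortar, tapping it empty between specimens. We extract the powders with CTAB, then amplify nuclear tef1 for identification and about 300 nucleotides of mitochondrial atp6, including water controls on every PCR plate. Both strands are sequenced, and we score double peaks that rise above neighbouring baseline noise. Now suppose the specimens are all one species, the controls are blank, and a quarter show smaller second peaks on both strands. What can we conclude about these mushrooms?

Unglazed porcelain grinds well because it is rough, and that surface holds powder that tapping will not remove. With only 10 mg per specimen, a milligram or two left behind could supply roughly a tenth or more of the next sample's DNA, enough for a small Sanger peak. Because several atp6 variants are common, we will often grind a mushroom after one of a different type. The resulting mixture will appear on both strands, while our water controls stay blank because they never touched the mortar. Identifying one species with tef1 does not exclude a mixture of individuals.

We therefore cannot conclude that any of these mushrooms houses two genotypes, since carryover could explain the whole quarter. We can check whether each minor variant matches the preceding specimen more often than our random order predicts. To settle it, we take fresh inner flesh from the candidates, grind it in single-use tubes with fresh beads, and carry blanks through grinding and extraction. Only second peaks that return would count as evidence of heteroplasmy.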